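Dear student,

An immunologist would expect knocking down the trafficking protein Sec22b simply to block deliveries from the endoplasmic reticulum. But a class of endosomes that supports antigen presentation can nearly vanish too, possibly through misrouting, so the intended route may receive too much credit.

Enzymologists face something similar when they mutate a membrane protease's catalytic aspartates. Those residues can also hold and protect an uncut partner, so lost binding gets mistaken for lost cleavage. Each experiment breaks two things and blames one. Now consider your proposal.

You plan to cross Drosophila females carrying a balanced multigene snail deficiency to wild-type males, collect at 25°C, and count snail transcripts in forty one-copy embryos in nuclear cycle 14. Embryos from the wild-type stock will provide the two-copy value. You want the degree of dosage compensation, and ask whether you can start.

Your deletion has a second reach as well: the mothers lack a copy of every gene in it while making their eggs. The embryo's missing snail copy is your intended change, and the egg is probably your counterpart of the vanished endosomes. Such mothers can raise zygotic snail expression, through an unidentified factor, until recovery of about half the lost output looks like full recovery.

Unlike the enzymologist, you need no new mutant. Before starting, add the reciprocal cross, with deficiency fathers and the same wild-type mothers as your controls. Run both directions together, calculate each one-copy to two-copy ratio, R, and take compensation as 2R − 1 from the paternal deficiency.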